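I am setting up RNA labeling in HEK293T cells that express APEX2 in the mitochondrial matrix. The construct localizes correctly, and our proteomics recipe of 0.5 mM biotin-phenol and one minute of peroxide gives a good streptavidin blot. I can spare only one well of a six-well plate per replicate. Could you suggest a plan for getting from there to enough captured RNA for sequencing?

Switch to 5 mM biotin-aniline. Your 0.5 mM dose was developed for proteins and sacrifices RNA you cannot spare. Raising biotin-phenol to 5 mM would strengthen the blot but capture substantially more off-target RNA, whereas biotin-aniline raises yield without evident loss of specificity.

1. Incubate cells with the probe in medium for 30 minutes at 37°C. This alone barely affects viability.
2. Add 1 mM hydrogen peroxide for 10 seconds.
3. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox.
4. Extract RNA immediately, treat it with DNase and capture it on streptavidin.

Before committing your replicates, run biotin-aniline at both 0.5 and 5 mM. Use RT-qPCR to measure recovery relative to input for a mitochondrially encoded mRNA and for nuclear XIST. Keep 5 mM if mitochondrial recovery rises and its ratio to XIST recovery holds. This pilot matters because 5 mM is not a proven optimum, and the direct dose evidence comes from the L242F variant, so your gain may differ.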